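Antibody staining is meant to show where a protein sits in tissue. I've been reading that a long proline-arginine repeat protein in mice can escape two different antibodies, although denatured extracts contain it. Both stains need an accessible target, and the protein possibly folds out of their reach.

Videos of airway cilia have a similar problem. Beating frequency and active area can both suggest life at chemical doses that kill most cells. They are calculated from the same image fluctuations, perhaps made by loose cells. In both cases, two answers rest on one fallible step. Now for next week's job.

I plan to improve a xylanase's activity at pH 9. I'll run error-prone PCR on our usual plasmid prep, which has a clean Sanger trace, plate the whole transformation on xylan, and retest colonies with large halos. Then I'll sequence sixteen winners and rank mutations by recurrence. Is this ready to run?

I am counting sixteen confirmations that all pass through one preparation. Any accident there gets repeated, much as stray motion enters both video readouts. If most clones start with some substitution, most winners will have it, and I'll call it beneficial while neglecting the useful changes. Differing mutations elsewhere won't protect me, since relatives acquire those too.

The particular fact to remember is that a variant hidden in a clean template trace can dominate the unselected library. Bottlenecks may be responsible, and how often it happens is unknown. So I'll amend the plan. I'll reserve some transformation, plate it with only the plasmid's antibiotic, and sequence four random colonies alongside twelve winners. Anything in both groups is probable background. Each candidate, and any shared substitution, then goes separately into a verified parent clone for assay at pH 9.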